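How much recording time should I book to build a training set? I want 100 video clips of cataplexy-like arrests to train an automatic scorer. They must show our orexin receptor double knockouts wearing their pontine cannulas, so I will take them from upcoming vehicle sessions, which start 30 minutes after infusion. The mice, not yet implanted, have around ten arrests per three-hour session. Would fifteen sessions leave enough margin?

Budget nearer 200 sessions. Pontine cannulation with a recent vehicle infusion can cut arrests by about 95%, unlike intraperitoneal saline, which barely changes them. Divide the clips needed by the expected yield: 100 / (10 × 0.05) = 200. Fifteen sessions might supply seven or eight clips. Such sparse controls also mean your scorer could reveal large drug-induced increases but hardly any suppression.

The estimate is tentative, so before booking, film a few implanted mice with and without infusion. If uninfused sessions yield more arrests, collect your clips there.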